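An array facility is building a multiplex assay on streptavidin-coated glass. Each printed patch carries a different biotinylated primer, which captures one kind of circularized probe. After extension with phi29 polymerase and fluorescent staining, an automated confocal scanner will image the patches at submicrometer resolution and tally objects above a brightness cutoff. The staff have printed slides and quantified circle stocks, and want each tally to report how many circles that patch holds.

Each anchored circle produces one long strand, whose fluorescence is distributed over whatever area it occupies. For a given amount of label, mean brightness therefore varies inversely with area. In ordinary buffer, strands spread irregularly on streptavidin glass. A whole strand may fall below the cutoff, or several dense portions may cross it separately. A scanner inherits this error just as a camera does.

It follows that each strand must form a single compact object. Including 15% PEG 4000 during synthesis achieves approximately that, much more effectively than compaction oligonucleotides, and the shape survives washing.

After capture, cover the array with 1× phi29 buffer containing 15% PEG 4000, 0.25 mM dNTPs and 0.2 U/µl enzyme. Seal it, keep it humid for two hours at 37 °C, then wash, stain and scan.

If one circle gives one object, tallies should follow dilution with a log-log slope near one until objects overlap. Test that prediction, and compare number, brightness and roundness at 0, 10, 15 and 20% PEG, since the optimum may differ on printed slides.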